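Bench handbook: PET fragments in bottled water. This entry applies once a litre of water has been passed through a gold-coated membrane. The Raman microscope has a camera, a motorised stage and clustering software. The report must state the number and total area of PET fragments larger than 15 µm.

A rapid clustered map may lose half the fragments and two thirds of their area, because weak spectra, especially at edges, go unassigned.

1. Photograph an uncrowded membrane in darkfield to capture whole outlines.
2. Validate local thresholding against hand-marked images, since software also misses particles.
3. Identify each particle with a central 20 s spectrum, where signal is stronger.
4. Count confirmed PET and total its optical area, which includes the rims.
5. Compare mapped and optical results on one field, because losses vary between laboratories and no fixed correction applies.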